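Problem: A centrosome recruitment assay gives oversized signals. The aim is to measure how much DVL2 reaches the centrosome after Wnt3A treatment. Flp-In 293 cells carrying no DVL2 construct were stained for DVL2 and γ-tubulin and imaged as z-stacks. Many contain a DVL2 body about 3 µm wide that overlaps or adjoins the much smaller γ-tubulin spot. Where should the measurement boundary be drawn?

Add an E1B-55k co-stain before drawing any boundary. This adenoviral protein is resident in HEK293 cells, where it gathers endogenous DVL2, AXIN1, APC and tankyrase into typically one perinuclear aggregate of 1–4 µm. Derivatives probably behave similarly, so a region drawn around γ-tubulin may capture aggregated DVL2 even with no overexpression.

Observations are mixed across labs, and whether bodies overlapping γ-tubulin involve E1B-55k is unresolved. Their location cannot settle the matter, so test your cells as follows.

1. Stain E1B-55k, γ-tubulin and DVL2 together, using direct conjugates if antibody hosts clash. Count how many cells have E1B-55k bodies.
2. Set the E1B-55k threshold on cells that lack it. Segment in three dimensions and fill enclosed holes, because its thin shell surrounds the core you need to capture. Choose the margin from your resolution and channel registration error. This masking rule has not been benchmarked, so inspect the overlays.
3. Score DVL2 objects overlapping the mask as E1B-associated, and record γ-tubulin overlap for each. Never sort by size alone.
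4. Remove those objects before choosing a threshold for dim foci. Regard the remainder as candidates, and remember that diffuse signal can contain unresolved complexes.
5. Deplete E1B-55k with two independent siRNAs beside a control, and immunoblot at about 72 hours. Mask any rods formed by leftover E1B-55k, then see whether the centrosomal DVL2 persists. Include the Wnt3A-treated samples, since depletion can roughly halve maximal reporter induction.
6. Measure at least 100 cells per condition, keeping aggregates, remaining foci and diffuse signal separate.
7. Repeat in an unrelated line with intact WNT signaling and no E1B-55k. Prefer that line for claims about normal cells, because a mask cannot put sequestered DVL2 back into circulation.

Recruitment is credible if the signal lacks E1B-55k, survives knockdown and appears in the second line.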